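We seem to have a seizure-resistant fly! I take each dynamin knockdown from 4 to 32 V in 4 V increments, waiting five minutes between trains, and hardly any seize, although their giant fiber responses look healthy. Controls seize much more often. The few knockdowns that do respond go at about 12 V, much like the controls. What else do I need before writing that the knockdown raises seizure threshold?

You need flies that skip the weak trains. Those trains can apparently prevent later seizures, even after five minutes, and may protect your knockdown more than its control. Your quiet flies could therefore have ordinary thresholds. The evidence is sparse, so check directly.

Randomly allocate new flies of both genotypes to your present series or to 20, 24, 28 and 32 V. Compare the fractions that seize in all four groups. If the gap persists under both schedules, resistance is supported. If starting high closes it, report a schedule-dependent effect and avoid claiming thresholds above 32 V.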